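Anyone purifying a histidine-tagged protein would assume that, if soluble, it will stick to nickel. From today's reading, fusions with positively charged peptides often flow straight through. The tag may be concealed, though clumping is another candidate, and an overnight incubation with mild detergent improves capture.

I also read about ApoE, a lipid carrier. One blotting antibody sees it poorly when it bears sialic acid, possibly because the sugars cover the recognition site. A treatment that increases those sugars can then mimic reduced secretion. Both methods register only the molecules that they can get hold of.

Now for my own job.

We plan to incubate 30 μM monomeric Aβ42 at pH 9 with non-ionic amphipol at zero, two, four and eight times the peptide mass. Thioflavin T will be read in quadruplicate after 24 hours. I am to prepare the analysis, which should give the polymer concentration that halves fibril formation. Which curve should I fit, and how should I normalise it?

Before choosing a curve, I notice that the thing I'm varying could also govern how well my probe binds. If so, rising concealment will look like falling quantity. Fibril grooves are my equivalent of the tag or antibody site, and amphipol is the potential cover. I could get a smooth inhibition curve that largely describes lost dye access, and normalising to polymer-free wells would preserve the error.

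At eightfold excess, more concentrated monomer can form abundant fibrils with only a slight signal, possibly because polymer coats them. The lower doses are uncertain. Oligomers made in detergent and then trapped in this polymer stay fibril-free, so similar readings can mean opposite things.

I have no established equivalent of adding detergent or trimming sugars. I'll therefore request negative-stain electron microscopy of each dose at 24 hours, with polymer alone for comparison. For numbers, I'll pellet the aggregates and calculate 1 − (supernatant concentration / total concentration). I'll fit an inhibition curve only if that fraction actually falls.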